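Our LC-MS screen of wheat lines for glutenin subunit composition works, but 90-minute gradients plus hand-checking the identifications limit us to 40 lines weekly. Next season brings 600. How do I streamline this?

I'd move to a short targeted method with automatic allele calling, reviewing only the exceptions.

1. Choose two or three discriminating peptides per subunit from your existing data, using combinations where none is unique.
2. Build a scheduled PRM or MRM method of 10 to 15 minutes. At roughly 60 injections daily, 600 lines plus controls take about two weeks.
3. Extract and digest in 96-well plates, including reference cultivars and blanks.
4. Score retention time, fragment ratios and normalised intensity in Skyline, flagging intermediate signals and unexpected subunit pairings. Lines lacking a subunit may still show traces of its unique peptides, so set intensity cutoffs using cultivars known to carry or lack it.
5. Validate blind on about 50 previously typed lines, keeping the long gradient for ambiguous or novel patterns.

If you only need the common high molecular weight alleles, intact protein MALDI-TOF or KASP markers are cheaper first screens, leaving LC-MS for unresolved lines.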